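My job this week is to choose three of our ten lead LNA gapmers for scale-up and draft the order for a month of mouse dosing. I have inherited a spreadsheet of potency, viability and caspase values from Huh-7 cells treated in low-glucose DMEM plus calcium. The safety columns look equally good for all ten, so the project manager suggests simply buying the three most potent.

I should hold the order and retest all ten in glucose-free DMEM containing 10 mM galactose, 10% FBS and an extra 9 mM CaCl₂. The tie on safety may come from the medium. Even low-glucose DMEM supplies roughly 5.5 mM glucose, which lets hepatoma cells fall back on glycolysis when mitochondria are hurt. With galactose they need oxidative phosphorylation, so a harmful lead has a better chance of showing itself before we pay for it.

I will run concentrations up to 2–3 µM for two to five days, with parallel glucose wells and reference oligos that mice do and do not tolerate. Each blank-corrected reading gets divided by its oligo-free counterpart in the same sugar and calcium. The run counts only if the references separate and undosed galactose cultures remain healthy.

Leads that increasingly kill cells or activate caspases as the dose rises will drop down my ranking, and potency can decide among the rest. This approach rests on little gapmer evidence and can miss immune or mouse-specific effects, so liver monitoring stays in the animal plan.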